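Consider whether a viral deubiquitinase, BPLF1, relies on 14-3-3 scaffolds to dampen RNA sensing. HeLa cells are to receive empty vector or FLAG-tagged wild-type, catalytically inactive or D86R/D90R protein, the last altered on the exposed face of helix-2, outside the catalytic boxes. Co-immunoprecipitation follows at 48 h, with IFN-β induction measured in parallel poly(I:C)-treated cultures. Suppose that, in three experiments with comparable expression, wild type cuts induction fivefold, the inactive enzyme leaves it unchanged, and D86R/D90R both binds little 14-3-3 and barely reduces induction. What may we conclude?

I start with the inactive enzyme, which tells me that the fivefold suppression needs catalysis. D86R/D90R then loses both 14-3-3 binding and suppression, as I would expect if the scaffold brings the enzyme to its targets in the sensing pathway.

My main hesitation is that a misfolded or catalytically damaged mutant would look the same. To erase nearly all suppression by an overexpressed enzyme, though, the substitutions would probably have to remove most of its activity. These residues are exposed, lie outside the catalytic boxes and sit four apart, on the same face of a helix, where arginine is usually well tolerated. Comparable expression also argues somewhat against gross destabilisation, although it does not measure activity. An effect on ubiquitin recognition remains possible, but I think a disrupted binding patch on a working enzyme is considerably more likely than near-complete inactivation.

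I also wonder whether that patch binds something besides 14-3-3. Two charge reversals could disturb another partner, and co-immunoprecipitation does not establish direct contact. For this to overturn the interpretation, the other partner would have to account for the suppression while the loss of 14-3-3 was incidental. Nothing here points that way, and 14-3-3 proteins are established organisers of RIG-I signalling, so they provide the more economical explanation.

I would conclude that BPLF1 needs its catalytic activity and this helix-2 surface to dampen poly(I:C)-induced IFN-β in HeLa cells, and that the results support its relying on 14-3-3 recruitment through that surface. The link to 14-3-3 rests on binding and function being lost together, so I would present it as support for the mechanism, short of proof. Before describing D86R/D90R as defective only in binding, I would compare its cleavage of a ubiquitin substrate with wild type, expecting it to remain active.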